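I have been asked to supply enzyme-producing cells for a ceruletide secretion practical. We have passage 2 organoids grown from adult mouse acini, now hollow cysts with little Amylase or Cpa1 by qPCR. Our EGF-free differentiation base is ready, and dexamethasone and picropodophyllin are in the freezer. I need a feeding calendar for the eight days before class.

My instinct is to keep dexamethasone to the end and add picropodophyllin as a finishing aid. But both drugs start the return to acinar identity and then hinder maturation. The large rise in enzyme expression follows their removal, while base alone will not get it started.

So I will feed 10 µM dexamethasone plus 0.2 µM picropodophyllin on days 0 and 2. On days 4 and 6, I will replace all the medium with base containing neither. The class gets the cells on day 8.

Evidence for this timing is limited, so I should rehearse it beside base-only and continuously treated wells, taking RNA on days 0, 4 and 8. Amylase and Cpa1 will decide the matter. Krt19 and Mki67 drop even when the drugs stay in, so they could reassure me about a poorly matured batch.

I will also look for compact, grape-like clusters and confirm that ceruletide releases amylase. Recovery will be partial and weakens with passage, so I will avoid expanding these cultures more than necessary.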